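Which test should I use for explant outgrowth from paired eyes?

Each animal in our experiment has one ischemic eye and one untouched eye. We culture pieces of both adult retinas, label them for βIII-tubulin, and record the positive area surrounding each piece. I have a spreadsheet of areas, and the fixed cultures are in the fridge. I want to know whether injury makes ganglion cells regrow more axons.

Best answer: Most people would start with a paired test on mean area. The pairing is right, but area can rise while axon growth stays unchanged. More astrocytes and Müller cells leave an ischemic explant, and some carry βIII-tubulin themselves.

Get those cultures out and add GFAP and nuclear stains. On coded images of similarly sized pieces, draw a complete contour 200 µm beyond the tissue. Score a crossing only when the fiber is thin, unbroken, tubulin-positive and GFAP-negative. Neither distance nor a missing nucleus rules out a glial process. Axons often follow glia, so inspect shared paths by confocal microscopy instead of subtracting the GFAP channel.

Now run your paired test on crossings, using the mean of roughly five to eight attached pieces per retina. Describe glia separately, as GFAP area outside the explant divided by explant area, along with the number of double-positive cells.

If restaining fails, counts of clearly traceable fibers give a provisional answer. State that any area increase may come from axons, glia, or both.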